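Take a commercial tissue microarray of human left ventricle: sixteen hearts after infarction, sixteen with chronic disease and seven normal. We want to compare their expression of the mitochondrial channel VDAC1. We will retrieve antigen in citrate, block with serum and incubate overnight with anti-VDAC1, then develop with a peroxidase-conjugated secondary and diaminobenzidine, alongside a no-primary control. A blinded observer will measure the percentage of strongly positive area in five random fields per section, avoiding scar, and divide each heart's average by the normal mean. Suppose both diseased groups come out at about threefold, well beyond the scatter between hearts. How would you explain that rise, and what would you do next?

We should first ask whether the brown colour comes from the antibody, because older and diseased myocytes accumulate lipofuscin, which can resemble diaminobenzidine. That pigment, like endogenous peroxidase activity, would also appear in the no-primary section. If the diseased cores are essentially blank there, neither explains the rise. Because we avoided scar, the signal reflects surviving muscle, although a tripling of area above a threshold need not mean three times as much protein.

A similar rise in both groups points to something the diseases share, such as sustained workload, oxidative stress or disturbed calcium handling. The myocytes could contain either more mitochondria or more VDAC1 per mitochondrion, and these possibilities are easy to separate.

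Our best explanation is therefore that stressed myocardium accumulates VDAC1, which may be a cause or a consequence of damage. Next we would stain adjacent sections for TOM20 and citrate synthase, and quantify VDAC1 against those markers by western blot in independent frozen samples. If VDAC1 rises selectively, we would inhibit it in an animal infarction model to test whether it contributes to injury.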